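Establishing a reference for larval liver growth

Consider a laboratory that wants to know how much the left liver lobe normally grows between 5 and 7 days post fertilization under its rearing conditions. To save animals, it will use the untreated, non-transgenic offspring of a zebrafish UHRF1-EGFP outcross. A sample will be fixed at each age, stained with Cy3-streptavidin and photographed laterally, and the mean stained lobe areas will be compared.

None of the larvae being measured carries the transgene. The name of the parental line and the day 7 endpoint might give an experienced reader pause, since livers that overexpress UHRF1-EGFP can cease to stain between these two ages. In such animals, a red outline can understate the organ, and EGFP is traced in its place.

Non-transgenic siblings, however, stain on both days. Having a carrier parent does not give their hepatocytes the overexpression, and their livers contain the endogenous biotin to which streptavidin binds. The conventional assay therefore suits this design, and there is no reason to introduce a fluorescent reporter.

Ordinary care is sufficient. Fixation and staining conditions should be the same for both samples, larvae should lie in a consistent orientation, and the neighbouring gut, which also stains, should be kept outside the tracing. The laboratory should outline every left lobe by Cy3 and report the change in mean area, with its confidence interval, as its reference for normal growth.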